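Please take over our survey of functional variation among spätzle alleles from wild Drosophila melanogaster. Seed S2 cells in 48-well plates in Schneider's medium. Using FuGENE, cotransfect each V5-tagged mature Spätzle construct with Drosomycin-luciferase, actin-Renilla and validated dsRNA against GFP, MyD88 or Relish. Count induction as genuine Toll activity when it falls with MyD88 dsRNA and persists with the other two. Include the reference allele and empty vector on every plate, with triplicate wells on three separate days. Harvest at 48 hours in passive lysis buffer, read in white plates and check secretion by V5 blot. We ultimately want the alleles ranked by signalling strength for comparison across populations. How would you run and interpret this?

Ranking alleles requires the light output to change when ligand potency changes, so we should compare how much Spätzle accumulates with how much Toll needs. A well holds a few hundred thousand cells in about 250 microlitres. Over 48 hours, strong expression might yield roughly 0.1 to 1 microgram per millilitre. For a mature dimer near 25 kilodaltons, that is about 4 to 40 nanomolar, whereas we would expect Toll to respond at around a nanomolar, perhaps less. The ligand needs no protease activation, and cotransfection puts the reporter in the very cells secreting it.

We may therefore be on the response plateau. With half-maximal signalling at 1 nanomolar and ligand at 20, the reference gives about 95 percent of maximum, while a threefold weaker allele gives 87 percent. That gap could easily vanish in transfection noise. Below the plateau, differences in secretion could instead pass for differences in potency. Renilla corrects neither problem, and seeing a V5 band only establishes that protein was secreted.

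Titration can deal with both, but an allele is ranked only if it first passes the knockdown rule. Could a genuine Toll signal fail that rule? MyD88 acts directly at the receptor, so requiring a fall there is sound. Relish, however, is an NF-κB factor like Dif and Dorsal, can pair with them, and can contribute at the Drosomycin promoter. Silencing it might therefore remove much of a response that began entirely at Toll, however well validated the dsRNA. We would then reject functional alleles, possibly even the reference, and wrongly blame Imd signalling. Evidence on this dependence in S2 cells is mixed, so we need to check it in our own stock. Silencing Imd itself is a cleaner specificity test, because it acts upstream of the shared promoter.

I would make two changes. First, count induction as Toll activity when it falls with MyD88 dsRNA and persists with GFP and validated Imd dsRNA. We would run the reference with these and Relish dsRNA at the outset to see how our cells behave, but exclude no allele for needing Relish. Second, titrate each construct over roughly a hundredfold range at constant total DNA, and rank responses below the plateau against quantified secreted V5.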